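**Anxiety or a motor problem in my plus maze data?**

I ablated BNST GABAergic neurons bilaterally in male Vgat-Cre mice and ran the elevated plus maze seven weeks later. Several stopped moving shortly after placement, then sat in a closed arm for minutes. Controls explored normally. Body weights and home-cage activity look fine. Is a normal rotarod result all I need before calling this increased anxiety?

**Best answer:** No, because a rotarod cannot exclude seizures. Your lesion can produce epilepsy by seven weeks, and unfamiliar surroundings seem to set off attacks, although that link is only observational. Those mice could be seizing or recovering despite looking fine at home.

Record EEG with synchronized video in both groups, covering several days at home, the transfer and the maze itself. Check each pause for spikes or large discharges followed by flattening, then compare scores with and without seizure and recovery periods. Even a remaining difference could reflect chronic epilepsy.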